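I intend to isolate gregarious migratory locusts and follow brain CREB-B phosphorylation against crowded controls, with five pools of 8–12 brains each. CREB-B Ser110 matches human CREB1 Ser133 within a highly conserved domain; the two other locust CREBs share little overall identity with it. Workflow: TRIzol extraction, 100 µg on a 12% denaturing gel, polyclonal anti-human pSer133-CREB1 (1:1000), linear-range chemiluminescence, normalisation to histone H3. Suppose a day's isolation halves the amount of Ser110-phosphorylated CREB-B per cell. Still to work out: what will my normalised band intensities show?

The antibody recognises a short phosphorylated sequence, so the close match around Ser110 is what matters, and cross-reaction with locust CREB-B is likely. Any difference in affinity from human CREB1 applies equally to both groups and cancels. What would not cancel is a constant signal from another protein in the same band. If that contributed half the control signal, a true halving would read as 0.75. Low overall identity does not strictly exclude a shared epitope, but another CREB would need the same phosphorylated motif, substantial abundance and nearly the same mobility. Nothing here suggests that combination, so I would quantify the band at CREB-B's expected size.

The next question is whether H3 means the same thing in both groups. It tracks DNA content, and one day of isolation should barely change brain cell number or total histone. It is therefore a suitable denominator for an amount per cell. At 100 µg, H3 could saturate, but you have specified linear-range detection. Just make sure that this holds for H3 against a lysate dilution series as well as for exposure time.

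Finally, TRIzol protein pellets can redissolve incompletely, and histones need not be recovered as efficiently as CREB-B. That would bias the comparison only if relative recovery differed systematically between isolated and crowded brains. With the same tissue and processing, it is much more likely to add scatter. TRIzol also denatures phosphatases rapidly, preserving the difference present at collection.

I expect the isolated pools to give a phospho-CREB-B/H3 ratio of about 0.5 with the crowded mean set to 1, while H3 stays similar. Minor background could leave it slightly above 0.5. This would correctly show less phosphorylated CREB-B per cell. You would need a total CREB-B blot only to distinguish a lower phosphorylated fraction from less CREB-B protein.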